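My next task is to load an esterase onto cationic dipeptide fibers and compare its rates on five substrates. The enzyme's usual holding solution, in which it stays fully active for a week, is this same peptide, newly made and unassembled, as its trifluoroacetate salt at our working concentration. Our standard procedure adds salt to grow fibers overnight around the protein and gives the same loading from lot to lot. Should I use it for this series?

When would I distrust growing fibers around an enzyme? The case I know is bacterial RubisCO, which loses activity in fresh, unassembled solutions of some cationic dipeptide conjugates. There I would build the scaffold separately, spin it down, and load it afterward. Free monomer probably does the damage, although residual trifluoroacetic acid might.

The holding solution answers that worry here. This esterase already spends a week in newly made peptide, at the concentration I need and with the usual counterion, and stays fully active. Both suspects are present for much longer than an overnight assembly. Loading is reproducible as well, so a separate assembly and an extra ultracentrifuge run would only add work.

I'll add the salt with the enzyme present, leave the mixture overnight, and divide each preparation among the five substrates. Independent preparations will serve as replicates, and fibers without enzyme will give me background hydrolysis for each substrate. I'm going ahead with the standard co-assembly.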